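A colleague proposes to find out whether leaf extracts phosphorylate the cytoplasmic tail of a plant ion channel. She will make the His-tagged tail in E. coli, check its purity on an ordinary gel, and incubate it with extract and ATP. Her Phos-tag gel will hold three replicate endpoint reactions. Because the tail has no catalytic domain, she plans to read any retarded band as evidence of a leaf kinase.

The plan lacks a baseline, and replicating the endpoint will not supply one. Having no kinase domain does not guarantee an unphosphorylated substrate. A fragment of the channel KAT1 has none, yet it emerges from E. coli with a slow band that is at least partly phosphorylated protein. If her tail behaves likewise, she could see a shift with completely inactive extracts, and an ordinary purity gel could easily miss the problem.

She should run the purified tail on a Phos-tag gel with and without alkaline phosphatase, keeping the ordinary gel as a loading control. A single unmoved band clears it for use. A slow band that converts to the fast form calls for treating the batch with alkaline phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. She must then remove the enzyme, for example by Ni-NTA repurification and dialysis.

Conversion is not always total, so she also needs time-zero and no-extract lanes. Approve the plan with these additions, and accept only a shift exceeding those lanes as evidence of leaf kinase activity.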